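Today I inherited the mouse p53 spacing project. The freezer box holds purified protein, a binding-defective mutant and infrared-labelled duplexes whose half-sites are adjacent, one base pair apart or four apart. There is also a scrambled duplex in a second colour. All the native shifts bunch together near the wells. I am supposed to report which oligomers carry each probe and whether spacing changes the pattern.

Cross-linking would let me size the oligomers, but p53 makes ladders without DNA, so a protein stain won't answer the question. Will the probe survive SDS? Enough should. Glutaraldehyde's weak reactivity with duplex DNA is misleading here, because short duplexes stay with gently fixed p53. Whether they are bonded or trapped is unknown.

Each 50 µl reaction gets 2 µg protein and 200 ng total DNA, with scrambled competitor included. After 15 minutes at 25°C, it gets 20 minutes in fresh 0.025% glutaraldehyde. I will load it unboiled in SDS buffer on a 4–12% MOPS gel, running at 150 V and 4°C for about 3.5 hours. Scanning comes before staining.

I should find dye near 260 kDa and at steps of 200–250 kDa above it. Even scrambled DNA labels the first band, so my comparison is double-tetramer dye divided by single-tetramer dye. I expect roughly 0.6, 0.4 and at most 0.25 as the gap widens. The mutant's ladder should stay dark. These ratios won't give me affinities.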